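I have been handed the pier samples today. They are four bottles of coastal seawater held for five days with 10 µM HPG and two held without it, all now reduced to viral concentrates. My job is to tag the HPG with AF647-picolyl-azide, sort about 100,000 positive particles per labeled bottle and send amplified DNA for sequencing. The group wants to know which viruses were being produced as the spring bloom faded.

A rushed 30-minute click could have me reporting little viral production when the new virions were merely too dim to detect. I need brightness first, so I will react for six hours without oxygen, using only 0.1 µM dye. I would instinctively fear extra background and ruined DNA, but these conditions can reduce background and still leave sequenceable material.

After three washes in 0.02 µm-filtered PBS on 100 kDa units, each sample gets fresh, argon-bubbled cocktail. Besides dye, the final 250 µL holds 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of aminoguanidine and sodium ascorbate. Tubes stay shut and dark at room temperature, with minimal headspace.

I will then wash, stain with SYBR Gold, chill to 4 °C and sort inside 12 hours. Bloom chlorophyll overlaps AF647, so my gate must come from no-HPG bottles clicked equally long. Liquid nitrogen freezing, alkaline lysis and multiple displacement amplification follow.

Since the benefit varies with the water, I will also compare half-hour aliquots, with their own controls, at the same settings.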